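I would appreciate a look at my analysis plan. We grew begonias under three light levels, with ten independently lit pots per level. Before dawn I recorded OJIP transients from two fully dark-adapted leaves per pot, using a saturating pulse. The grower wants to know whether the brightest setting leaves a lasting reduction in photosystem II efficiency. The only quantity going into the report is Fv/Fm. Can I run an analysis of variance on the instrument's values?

Your only endpoint is Fv/Fm, which comes from the bottom and top of the transient, so you can use the values as exported.

Comparisons across growth light need extra care when they concern absorption, trapping, electron transport or dissipation per reaction centre. Those fluxes are derived from the initial slope on the assumption that photosystems are independent. Growth light can change how much excitation neighbours share, which bends the early rise and biases the groups unequally. That slope does not enter Fv/Fm, and a connectivity correction would leave your numbers unchanged.

Go ahead with your plan. Confirm that each trace reaches a clear maximum without overloading the detector, and that Fv/Fm = (Fm − F0)/Fm uses the same definition of minimum fluorescence throughout. Average the two leaves so that each pot contributes one value. Run the analysis of variance, inspect the residuals, and report differences between light levels with confidence intervals. A lower predawn value under the brightest setting would indicate a reduction in maximum photochemical efficiency that persists overnight.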